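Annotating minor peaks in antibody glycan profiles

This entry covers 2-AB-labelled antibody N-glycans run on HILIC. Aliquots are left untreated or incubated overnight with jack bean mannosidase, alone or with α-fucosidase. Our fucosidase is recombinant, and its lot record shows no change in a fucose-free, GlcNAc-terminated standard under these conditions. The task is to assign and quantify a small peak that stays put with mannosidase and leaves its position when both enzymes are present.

Such a pattern appears when something in the fucosidase vial cleaves a glycan that mannosidase cannot attack. With bovine kidney enzyme, that may be trace β-N-acetylglucosaminidase (up to about 0.2%), which can apparently open fucose-free glycans to mannosidase overnight. A separate glucosaminidase digest and a mass check are then needed. Our recombinant lot leaves terminal GlcNAc intact, so read the loss as removal of fucose.

1. Calibrate the traces against the dextran ladder, because glucose units (GU) allow comparison between runs.
2. Locate the product about 0.5 GU earlier, since this is the usual shift on losing core fucose. A glycan with both arms capped stops there, as mannosidase still cannot reach them.
3. Confirm that the product gains roughly the area the original peak lost, because this pairs the two correctly.
4. Assign the original peak as the fucosylated form of that product. No additional digest is required, as the competing activity has been excluded.
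5. Add its area from the untreated trace to the fucosylation total, because digestion merges peaks.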